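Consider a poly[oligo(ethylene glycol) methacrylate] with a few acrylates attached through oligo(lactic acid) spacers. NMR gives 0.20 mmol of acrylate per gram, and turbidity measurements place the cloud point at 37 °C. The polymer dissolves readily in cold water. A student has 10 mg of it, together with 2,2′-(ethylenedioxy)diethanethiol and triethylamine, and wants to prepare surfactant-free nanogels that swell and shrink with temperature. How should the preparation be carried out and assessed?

Dissolve the polymer, dithiol and amine together in tetrahydrofuran (THF), and drip this mixture into hot water. Simply heating the same ingredients in water can give equally small particles that dissolve on cooling. The likely reason is that chains collapsing from water leave the reagents largely outside, whereas co-precipitation traps them beside the acrylates. For the same reason, do not rely on dithiol diffusing in afterward.

1. Allow one thiol per acrylate: moles of dithiol = 0.5 × polymer mass × moles of acrylate per gram. Here this is 1.0 µmol, or 0.18 mg.
2. Dissolve the 10 mg of polymer in 20 mL of THF. Add 0.18 mL of a 1 mg/mL dithiol stock in THF, followed by catalytic triethylamine. Use the mixture promptly to limit premature reaction.
3. Have 60 mL of deionized water ready at 70 °C. Omit salt, which at physiological concentration can enlarge the particles as much as severalfold.
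4. Add the mixture dropwise with vigorous stirring. THF boils at 66 °C, so use a vented vessel in a fume hood.
5. Maintain 70 °C for two hours, allowing about an hour for the THF to evaporate.
6. Measure size and scattering intensity by dynamic light scattering while hot, at 20 °C and after reheating.

The cold measurement decides the outcome. Nanogels swell on cooling and contract when warmed again, while uncrosslinked aggregates disappear and their scattering drops almost to background. If that happens, remeasure the acrylate content and vary the dithiol and amine loadings until the particles survive. Use cryogenic electron microscopy where available, since one apparent particle may be a cluster of smaller ones.

These amounts are starting points based on a single lightly acrylated copolymer, and the location of the reagents is inferred. Apply the cooling test to every new material.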